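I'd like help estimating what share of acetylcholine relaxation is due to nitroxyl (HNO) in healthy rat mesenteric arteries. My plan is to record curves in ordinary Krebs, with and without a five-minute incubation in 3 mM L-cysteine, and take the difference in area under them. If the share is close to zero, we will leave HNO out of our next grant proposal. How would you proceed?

Put EDTA in the Krebs first, trying roughly 26 µM initially, or your zero could be false. Without a chelator, that incubation inhibits the HNO donor Angeli's salt in diabetic rat mesenteric arteries but fails in healthy ones. EDTA corrects this for Angeli's salt, though rescue for endogenous HNO isn't established.

Confirm that cysteine inhibits a full Angeli's salt curve in your buffer and animals. Then examine acetylcholine's potency and maximum before calculating areas: a drop in either supports, without proving, an HNO contribution. Don't cut HNO from the proposal over an uncontrolled, chelator-free zero.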